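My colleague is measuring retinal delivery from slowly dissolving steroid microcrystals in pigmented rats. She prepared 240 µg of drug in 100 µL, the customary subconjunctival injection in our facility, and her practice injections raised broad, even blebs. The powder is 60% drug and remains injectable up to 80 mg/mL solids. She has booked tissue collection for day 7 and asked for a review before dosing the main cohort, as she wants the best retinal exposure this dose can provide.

The customary large bleb is meant to increase scleral contact, but that reasoning counts absorption and ignores loss. A widely spread depot also meets more conjunctival blood vessels and lymphatics, which may explain why a small, concentrated injection can deliver several times more to the retina. Reducing the volume is the main change I recommend.

1. She should use the least volume she can deliver reproducibly. The floor is dose/(loading × maximum solids), here 240/(0.60 × 80) = 5 µL. She should assay expelled doses to catch settling and dead-space losses.

2. She should place the depot posteriorly and note any reflux. Anterior placement suits a corneal target.

3. She should retain 100 µL as a comparator, with identical drug and excipient masses and only the saline changed.

4. For volumes 20 to 100 times apart, a provisional expectation is a 3- to 20-fold advantage. Rats per group are roughly 1 + 16(s/ln R)² for 80% power at two-sided 5% significance, with s the pilot standard deviation of natural-log concentrations and R the fold difference. Assuming 0.9 and 3 gives 12.

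5. Her quantification limit must suit the 100 µL group, and the assay should include active metabolites. If the drug binds melanin, pigmented rats are appropriate, but she must separate retina from choroid and pigment epithelium, where levels can be ten times higher. She should expect lower levels if she later moves to larger eyes.

6. She should add early and late collections and measure drug left at the injection site. A shortfall from the outset suggests reflux or underdosing, while a faster fall suggests clearance.

The comparator matters because the evidence is narrow and the mechanism untested. No optimal volume is established, and the advantage may not extend to early peaks, solutions, polymer-controlled release or other routes.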